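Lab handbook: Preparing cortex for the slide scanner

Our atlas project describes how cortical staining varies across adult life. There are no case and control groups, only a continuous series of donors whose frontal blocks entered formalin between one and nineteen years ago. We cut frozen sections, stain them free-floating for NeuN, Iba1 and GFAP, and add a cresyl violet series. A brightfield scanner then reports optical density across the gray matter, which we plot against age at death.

1. **List each block's years in formalin.** The scanner cannot distinguish changes during storage from changes during life.
2. **Choose a NeuN antibody that works in equally old tissue.** This matters most. Start with mouse monoclonal Abcam ab104224, which can reveal neurons after twenty years. Rabbit monoclonal ab177487 works at one year but can leave sections nearly blank from five onward. Neither clonality nor popularity predicts this.
3. **Pilot 50-μm sections from the longest and shortest fixations.** A recent block alone would conceal the failure. Compare at least two antibodies for any unvalidated target.
4. **Retrieve the antigen to improve binding.** Put sections in tubes of 10 mM citrate with 0.05% Tween 20, pH 6.0. Heat in boiling water for 20 minutes and cool on ice.
5. **Reduce background and aid penetration.** Quench peroxidase, give one hour in 50% ethanol, and block for two hours in 10% goat serum with 1% albumin.
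6. **Bind and amplify.** Apply ab104224, initially at 1:5,000, for 18 hours at room temperature. Follow with 1:200 biotinylated anti-mouse IgG and then avidin-biotin complex, for an hour each.
7. **Develop uniformly so that densities are comparable.** Watch both pilot extremes in glucose oxidase-nickel-DAB and adopt one time, around ten minutes.
8. **Inspect before scanning.** Nuclei and some cytoplasm should stain throughout gray matter. If only old blocks are empty, confirm neurons with cresyl violet and try another antibody. Cresyl violet also fades, so it cannot calibrate density.
9. **Scan with locked settings and model each stain separately.** Average fields by donor, then regress density on age and fixation years together. NeuN and Iba1 tend to weaken with storage while GFAP can strengthen, which rules out a shared correction.

These expectations rest on limited prefrontal material, and laboratories disagree, especially about GFAP. Check each trend in our series before interpreting an age curve.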